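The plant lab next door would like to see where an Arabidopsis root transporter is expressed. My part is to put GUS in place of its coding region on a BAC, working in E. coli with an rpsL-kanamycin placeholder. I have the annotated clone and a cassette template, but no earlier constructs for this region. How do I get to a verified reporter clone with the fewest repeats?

I should insert the placeholder both ways in parallel. Although it is self-driven and eventually leaves, its direction can determine whether bacteria keep the BAC intact. For human transthyretin it must run against the gene, but a single locus makes no rule for Arabidopsis. Exchanging the primers' cassette-binding portions while keeping their homology arms gives me the second design. I will check junctions by PCR, retransform, and continue with whichever retains the right digest and streptomycin sensitivity after regrowth. GUS itself will follow the transporter's direction.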